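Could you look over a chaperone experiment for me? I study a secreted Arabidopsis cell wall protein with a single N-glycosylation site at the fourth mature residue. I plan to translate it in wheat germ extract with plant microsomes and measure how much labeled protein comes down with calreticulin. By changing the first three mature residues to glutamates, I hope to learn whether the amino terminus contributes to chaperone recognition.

Establish that the mutant is glycosylated before you do the pull-down. Calreticulin recognizes N-glycans, so losing one could look just like losing a peptide contact. An unchanged sequon is no guarantee: Cab45 with the same substitution, made in vitro with semi-permeabilized human cells, has its signal peptide removed but receives no glycan. Experience varies from lab to lab, and other acidic mutants keep theirs, so your plant protein could go either way.

Take the protease-protected material from each translation, inactivate the protease and denature the samples. Give half of each PNGase F, and resolve everything side by side on a long gel. Check that wild type falls after digestion. If the mutant falls just as far, proceed with your original comparison.

If it falls less or not at all and the digested bands line up, it is cleaved but short of a glycan. In that case, replace the acceptor asparagine with glutamine in both proteins. Keep ordinary wild type as a positive control, and judge the amino terminus only by differences within the glycan-free pair.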